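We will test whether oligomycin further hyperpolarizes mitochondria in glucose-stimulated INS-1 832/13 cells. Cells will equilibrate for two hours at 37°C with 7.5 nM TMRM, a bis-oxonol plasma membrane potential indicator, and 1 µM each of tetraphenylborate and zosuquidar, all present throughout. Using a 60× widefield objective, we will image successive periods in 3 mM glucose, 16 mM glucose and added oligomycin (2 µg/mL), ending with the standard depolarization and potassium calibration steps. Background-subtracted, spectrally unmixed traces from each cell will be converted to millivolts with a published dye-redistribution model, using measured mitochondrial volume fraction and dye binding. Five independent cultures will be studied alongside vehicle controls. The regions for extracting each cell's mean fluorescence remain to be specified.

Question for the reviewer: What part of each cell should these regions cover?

The conversion to millivolts uses mitochondrial volume fraction and dye binding, which indicates what signal the model expects. It treats fluorescence as the sum of dye in the mitochondria and in the rest of the cell, then separates those contributions mathematically. Regions drawn around bright mitochondria would enrich for a compartment whose share the model already accounts for, and would probably bias the potentials. Widefield blur and mitochondrial movement would also make such regions unstable, especially as the signal fades during calibration.

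A cell average could mislead if TMRM became concentrated enough in the matrix to quench itself. Further hyperpolarization by oligomycin might then add little light and look like no effect. However, 7.5 nM is a low concentration suited to nonquenching measurements, and tetraphenylborate mainly speeds equilibration. I consider this risk small, and tighter regions would not cure it anyway.

Glucose will also depolarize the plasma membrane and draw TMRM out of the cell, but the bis-oxonol trace lets the model account for that, while zosuquidar limits export by P-glycoprotein. The dim nucleus might seem worth excluding, yet it belongs in the average when the volume fraction is expressed relative to total cell volume. Removing it would make the sampled region richer in mitochondria than the model assumes.

I am confident that each region should cover the whole cell, including the nucleus and peripheral cytoplasm. The authors should use the same outline for both dyes, drawn to contain the cell throughout the recording and calibration without taking in its neighbours.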